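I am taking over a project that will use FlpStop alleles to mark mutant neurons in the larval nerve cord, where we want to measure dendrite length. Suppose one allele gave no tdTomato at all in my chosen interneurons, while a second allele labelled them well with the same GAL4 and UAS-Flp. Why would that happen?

It need not mean a broken stock. In adult Mi1 neurons, Gad1 and VGlut alleles stay dark while ChAT and Rdl alleles label most cells, yet the dark alleles work elsewhere. I cannot assume larvae are exempt. The cause is unknown: cells may silence the reporter along with its host gene, or Flp may fail at that locus. I would cross my allele to nSyb-GAL4 with UAS-Flp and stain adults 5–7 days after eclosion. If they were dark, I would check the cassette by PCR. If neurons were red, I would keep the stock and test inversion directly in my interneurons.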